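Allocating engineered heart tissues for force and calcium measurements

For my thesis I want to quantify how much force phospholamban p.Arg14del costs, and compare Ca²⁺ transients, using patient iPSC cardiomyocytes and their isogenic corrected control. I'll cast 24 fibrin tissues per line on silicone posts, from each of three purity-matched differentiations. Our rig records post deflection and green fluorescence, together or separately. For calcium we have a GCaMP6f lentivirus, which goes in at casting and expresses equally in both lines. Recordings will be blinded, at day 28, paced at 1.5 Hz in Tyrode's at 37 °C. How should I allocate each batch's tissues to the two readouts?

Since your rig records both signals together, it is tempting to transduce everything and get 24 paired measurements per line. Whether that works depends on whether a tissue expressing GCaMP6f still produces the force you want to quantify.

GCaMP is a calmodulin-based calcium buffer, and yours will be present throughout four weeks of maturation. Depending on its level, it can blunt and prolong the transient and alter contraction, while transduction itself may affect cell survival and tissue compaction. Equal expression sounds as though it should cancel this, but phospholamban regulates SERCA, so your lines may differ precisely in how they cope with extra buffering. The same sensor load could shrink or exaggerate the force deficit. With every tissue transduced, you would have no way to tell.

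The other candidates worry me less. Motion can distort a single-wavelength signal, but averaging over the whole tissue limits that, and emphasising kinetics over amplitude suits this sensor anyway. Blue light is unlikely to do much damage during short endpoint recordings. Splitting the tissues does cost some precision, but with three differentiations your uncertainty will probably be dominated by variation between batches. Going from 24 tissues to 16 increases the within-batch standard error by only about a fifth, which is a small price for an interpretable number.

For each line in each batch, I would randomly assign 16 tissues at casting to receive no virus and use those for your main force result. Give the other eight GCaMP6f and use them for calcium, recording their post deflection simultaneously since it costs nothing. Keep those force values separate, as a rough indication of whether the deficit persists in the tissues you image, and compare genotypes within each differentiation. Distortion by the sensor is a risk and may prove small, but I am quite sure this split is the better choice when the size of the deficit is your thesis claim.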